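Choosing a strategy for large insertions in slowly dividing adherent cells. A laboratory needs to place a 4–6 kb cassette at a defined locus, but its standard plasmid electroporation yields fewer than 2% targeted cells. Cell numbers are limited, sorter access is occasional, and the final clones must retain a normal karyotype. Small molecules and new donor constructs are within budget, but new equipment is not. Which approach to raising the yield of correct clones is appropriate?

Use Cas9 ribonucleoprotein with a selectable donor, so that drug selection enriches correct clones without a sorter.

1. Validate a guide cutting within about 10 bp of the insertion site.
2. Build a minimal-backbone donor with 800 bp arms that cannot be recut after insertion. At an expressed locus, use promoterless resistance to suppress random integrants; otherwise, use a removable, promoter-driven marker.
3. Electroporate early-passage, growing cells with about 100 pmol ribonucleoprotein and 2–5 µg donor per million cells. Avoid overnight mitotic arrest, which risks aneuploidy.
4. Select after three to five days, then verify both junctions, copy number and karyotype.

If yield remains low, try 24 hours of DNA-PK inhibition, screening for large deletions. In fibroblasts given Cas9 plasmid, 70 µg/ml nocodazole in the cuvette only may also raise knock-in. The benefit is inconsistent and aneuploidy remains possible, so test against matched DMSO and karyotype the clones.

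For barely dividing cells, homology-independent insertion is better, although junctions are less precise. The cassette plus arms exceeds a single AAV's capacity.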